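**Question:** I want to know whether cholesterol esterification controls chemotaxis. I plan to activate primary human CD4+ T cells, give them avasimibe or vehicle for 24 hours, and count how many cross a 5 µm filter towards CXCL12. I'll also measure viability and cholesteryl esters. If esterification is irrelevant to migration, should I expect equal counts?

**Best answer:** Your prediction treats adding a compound as equivalent to removing one enzyme's activity. But cells respond to everything a compound does, so an irrelevant target can look essential when a second pathway is disturbed alongside it. A check on the intended product passes either way.

Avasimibe is meant to inhibit SOAT, the esterifying enzyme. In activated human CD4+ T cells, it also suppresses glucosylceramide synthase (GCS), raising plasma membrane ceramide and lowering hexosylceramide about as much as the GCS inhibitor D-PDMP does. The evidence is limited and doesn't cover migration, so I can't predict a direction. Still, crawling depends on the membrane, and your counts could differ even if esterification has no role.

Measure plasma membrane ceramide and hexosylceramide along with esters and free cholesterol. Then run four groups across the filters: vehicle, avasimibe, pactimibe and eliglustat. Pactimibe inhibits SOAT while sparing GCS, and should be used at a non-toxic dose that depletes esters as far as avasimibe does. Eliglustat selectively inhibits GCS. Don't substitute D-PDMP, whose own side effects make a match inconclusive.

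If eliglustat copies avasimibe and pactimibe doesn't, favour GCS. If both do, both pathways may contribute. Favour esterification if only pactimibe copies it, with sphingolipids unchanged.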